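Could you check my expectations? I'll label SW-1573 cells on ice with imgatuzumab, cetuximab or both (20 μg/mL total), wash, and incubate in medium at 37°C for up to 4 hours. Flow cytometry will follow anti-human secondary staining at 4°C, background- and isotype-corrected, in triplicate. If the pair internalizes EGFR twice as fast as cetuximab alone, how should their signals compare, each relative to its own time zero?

Let's work out what we load and how it leaves the surface. Our 20 μg/mL is about 130 nM IgG, or about 65 nM each in an equal mixture. Both are well above the roughly nanomolar or tighter affinities, so halving each dose should still saturate EGFR. The antibodies bind separate epitopes, so the pair may start up to twice as bright, but dividing by time zero removes that. We do need excess secondary. A million cells with a few hundred thousand receptors each carry roughly 0.1 to 0.2 μg of primary, so we should titrate against the pair.

Could antibody falling off masquerade as uptake? To hide the difference, cetuximab alone would have to dissociate at a rate comparable to the pair's extra net uptake. Bivalent, high-affinity binding generally holds for hours, so we expect some loss, but probably too little to reverse the order. Newly made receptors carry no antibody and are essentially invisible after our wash.

Recycling matters more to the shape, because antibody that returns to the surface stains again. Take rough, illustrative rates of 0.02 per minute inward and 0.06 outward. Cetuximab would approach 75% of its starting signal within an hour, while doubling the inward rate would give 60%. Both would then decline more slowly as receptors are diverted to lysosomes. Recycling therefore narrows the gap without reversing it, unless the pair also recycles much faster, which is unlikely for cross-linked receptors.

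So we expect the pair's normalized signal to fall faster and lie below cetuximab's, with about twice the initial slope. For simple one-way uptake, its remaining fraction would be the square of cetuximab's, such as 49% against 70%, rather than half of it. With recycling, later points need not follow that rule, so we should include readings at about 5, 15 and 30 minutes to compare rates.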